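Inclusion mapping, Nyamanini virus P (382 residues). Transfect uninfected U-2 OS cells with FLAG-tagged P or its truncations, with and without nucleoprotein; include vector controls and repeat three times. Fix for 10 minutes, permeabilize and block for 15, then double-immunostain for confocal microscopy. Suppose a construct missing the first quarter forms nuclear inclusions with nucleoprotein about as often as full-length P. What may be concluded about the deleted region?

The truncated protein lacks roughly the first 95 residues, and the first question is whether anything else could supply them. In infected cells, full-length viral P could oligomerize with a defective fragment and carry it into existing inclusions, so recruitment would pass for assembly. These cells are uninfected, however, and the plasmid is their only source of P. Provided that nucleoprotein with empty vector does not form similar bodies, the fragment must be helping to build them.

Once made, the fragment could be degraded or left in the cytoplasm. Cells with little protein might then escape scoring, while high expression in the rest could compensate for weaker assembly. That could conceal a modest change in the concentration needed, but it is unlikely to make an inactive protein perform as often as full-length P. Nuclear inclusions also show that enough fragment reaches the nucleus, whether on its own or with nucleoprotein.

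During fixation and staining, some soluble protein could wash out, and antibodies might penetrate dense bodies incompletely. Because fixation precedes permeabilization, extensive loss is unlikely, and poor penetration would mainly give rim staining of bodies that remain countable. Neither effect would plausibly create double-positive inclusions only when both proteins are expressed. The final frequency does leave behind information about inclusion size, fluidity and function.

The supported conclusion is that the first quarter of P is dispensable for forming nuclear inclusions with nucleoprotein in transfected U-2 OS cells. Approximately residues 96 to 382 provide what P contributes to that process, with no other viral protein required. The deleted region may still affect inclusion properties or viral RNA synthesis, which this assay does not measure.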